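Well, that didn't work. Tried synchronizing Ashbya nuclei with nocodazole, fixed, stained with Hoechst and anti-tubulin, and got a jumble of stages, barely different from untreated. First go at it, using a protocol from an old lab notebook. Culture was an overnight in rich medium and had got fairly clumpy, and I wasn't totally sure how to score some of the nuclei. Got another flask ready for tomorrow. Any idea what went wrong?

Most likely the arrest never took, because dense clumps get uneven drug exposure and contain old, starved hyphae. If tomorrow's flask is clumpy too, start fresh spores in a baffled flask and treat young germlings.

Next I'd suspect the drug. Make a fresh DMSO stock and compare about 10 and 20 µg/mL with solvent alone, sampling at two, three and four hours.

Fix some before any washout. Surviving spindles and long microtubules mean treatment failed, while their loss, with good staining in controls, points to timing or release. Ashbya nuclei naturally cycle asynchronously and soon drift apart again, so sample every 10 to 15 minutes after washout.

Scoring could also hide an arrest, since Hoechst alone stages these nuclei poorly. Use spindle length after release, or a spindle pole marker, and count ambiguous nuclei separately.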